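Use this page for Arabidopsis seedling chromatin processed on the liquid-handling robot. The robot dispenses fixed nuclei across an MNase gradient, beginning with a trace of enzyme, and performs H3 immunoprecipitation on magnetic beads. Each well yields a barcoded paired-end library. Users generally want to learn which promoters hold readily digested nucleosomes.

1. Select fragments under about 140 bp from the lowest-enzyme well. Fragile nucleosomes are already cut that small, so full-length profiles miss them.
2. Normalize to the selected fragments' own total and find promoter peaks. In all-size tracks, intact nucleosomes mask them.
3. Process the other wells identically and require each peak to fade as enzyme rises, because that indicates instability.
4. Confirm that these peaks sit within troughs of 140–200 bp coverage. This guards against ordinary breakdown products and matters here because the evidence comes chiefly from flies and yeast.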